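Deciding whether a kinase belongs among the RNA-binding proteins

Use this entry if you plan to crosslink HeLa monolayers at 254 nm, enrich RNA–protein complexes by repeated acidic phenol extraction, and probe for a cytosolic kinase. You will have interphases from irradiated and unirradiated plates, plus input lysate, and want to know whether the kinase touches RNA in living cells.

Problem: A stronger band after UV does not establish binding. Some protein, including β-tubulin, rises with irradiation while carrying no detectable RNA, even after repeated extraction.

Possible cause: Crosslinked complexes probably bring free protein with them, although some protein may instead lose its RNA during handling. The explanation is unsettled, and the remedy is the same in both cases.

Remedy: Purify the complexes and look for an RNase-dependent gel shift. Attached RNA slows a protein, and digestion restores its normal migration.

1. Emulsify 200 µL of interphase suspension in guanidinium-phenol with about 7% chloroform.
2. Layer on four parts of 3.75 M lithium chloride in 50% isopropanol. This recovers less free protein than methanol precipitation, without detectable RNA loss.
3. Invert slowly and rest for one minute, repeating at least four times. Quick mixing loses up to half the RNA.
4. Vortex, spin at 14,000 × g for five minutes, and wash with 95% methanol.
5. Deplete DNA and precipitate again.
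6. Before any protease treatment, take two equal aliquots. Give one RNase Cocktail at 2 µL per 15 µg RNA, using at least 0.2 µL. Incubate both for two hours at 37 °C.
7. Immunoblot beside input lysate and identically treated unirradiated material.
8. Read the controls first. RNase should strengthen nucleolin at its normal mass and leave β-tubulin absent or unchanged. If either control fails, review the precipitation, digestion and loading before going on.

Will this always settle it? No. A real binder can go undetected on a gel, so a negative result doesn't exclude binding. The test also reveals only attached RNA and cannot tell you where free protein came from.

Decision: Report binding if RNase clearly strengthens the kinase's normal-mass band, and does so only after UV. If the band is unchanged or missing, record the kinase as unproven and move to an independent in-cell assay.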